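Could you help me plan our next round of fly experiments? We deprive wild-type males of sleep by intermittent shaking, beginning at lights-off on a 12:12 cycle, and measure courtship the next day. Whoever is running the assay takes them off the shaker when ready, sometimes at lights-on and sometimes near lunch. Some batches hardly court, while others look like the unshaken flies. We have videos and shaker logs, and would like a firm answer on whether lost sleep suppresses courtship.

Mixed batches like these can arise when the stopping time drifts. With lights-on as ZT0, males removed at dawn have had ZT12-ZT0, after which courtship is usually near normal. Males left until ZT4 have had 16 hours, which suppresses it heavily. Pooling them blurs two different treatments, so sort your videos by logged stopping time, then proceed as follows.

Above all, put the windows on a timer. Use ZT12-ZT0 and ZT16-ZT4 for 12 hours, and ZT8-ZT0 and ZT12-ZT4 for 16, all at 15 seconds of shaking per minute. Expect little change from the first, a reduction from the second, and a severe deficit from both long windows.

Standardize the test next. Allow roughly 30 minutes after shaking, record for 10 minutes, and aim for 24 males per condition, including rested males at each test hour.

Then add a mechanical control running ZT20-ZT4 at 30 seconds per minute. It matches ZT12-ZT4 in finishing time and total agitation, since 8 × 30/60 and 16 × 15/60 both equal four hours. Substantially stronger courtship in this control implicates extended sleep loss, whereas equally poor courtship leaves physical stress in play. Shaking controls a day earlier is a weaker test because they get a night to recuperate.

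Alongside these, keep separate males in sleep monitors. Calculate sleep removed and subsequent rebound, using matching hours before deprivation as the baseline. Flies can lose several hours without rebounding, so you need both numbers to judge your equipment. Confirm on video that long-deprived males still walk, even if slowly.

Report each conclusion with its schedule. This design cannot distinguish a later deprivation window from a later assay. Support for the expected pattern is also narrow, covering a single strain, small arenas and decapitated virgin targets, so treat your first round as a pilot. Do not assume it carries over to female receptivity.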